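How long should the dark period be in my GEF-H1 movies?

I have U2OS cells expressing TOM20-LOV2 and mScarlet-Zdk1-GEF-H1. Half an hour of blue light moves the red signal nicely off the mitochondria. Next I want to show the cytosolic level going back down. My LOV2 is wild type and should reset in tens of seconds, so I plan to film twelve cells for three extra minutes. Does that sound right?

Calling the three-minute frame "baseline" could mislabel cells whose cytosol is still full of GEF-H1. LOV2 resets quickly, but cargo must also reach an accessible anchor. Yours tends to aggregate, so the signal may drop only partway or stay high despite excellent release.

I would first put moxBFP, with a coiled-coil linker on each side, between TOM20 and LOV2. Image that tag last, since exciting it activates LOV2. Even with this anchor, expect only about half your cells to recover from such a long exposure, so film at least 24 to keep twelve.

Use dim light, step it down over ten minutes, and allow a little over half an hour of darkness. For each cell, take bleach-corrected cytosolic readings before light, at full release and at the end, and calculate R = (F_lit − F_end)/(F_lit − F_base). Look for values near 1 with cargo visibly back on mitochondria, and report how many cells you exclude.

The evidence is narrow and the redesign's benefit is unquantified. If a pilot at your full exposure shows complete recapture, keep your current anchor.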